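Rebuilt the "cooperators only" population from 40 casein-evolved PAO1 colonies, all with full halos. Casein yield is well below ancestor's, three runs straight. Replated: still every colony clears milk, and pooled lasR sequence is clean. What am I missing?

My best bet is that your colonies include rpoS cheaters. Halos mainly report LasB, but growth on casein also needs the secreted, RpoS-dependent aminopeptidase PaAP, so these mutants clear milk while exploiting producers.

Patch all 40, with ancestor and rpoS controls, onto ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG). Little or no growth after 24 hours at 37 °C flags a likely mutant. Confirm by sequencing rpoS.

Partial mutants can pass, so also grow the 40 clones separately beside the ancestor and pool, from matched precultures, on casein and on casamino acids. Measure yield, plus azocasein activity per OD in the casamino acid cultures at early stationary phase.

1. Poor growth only on casein suggests rpoS loss if activity is normal, or partial protease producers if low. Rebuild from NAG-positive clones with ancestral activity and yield. Sequence a few weak clones' genomes, since pooled Sanger reads also miss minority lasR alleles and deletions that don't amplify.
2. Poor growth on both media suggests a general cost of adaptation. Use clones from an earlier transfer, or treat this as your evolved baseline.
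3. Good growth alone but poor growth together suggests interference, possibly from superinfective Pf4 phage. Spot filtered pool supernatant on clone and ancestor lawns, then trace and exclude the source.

Follow growth for 48 hours and confirm yield by CFU or washed pellet protein, because delayed protease production, clumping and casein turbidity can all distort one OD reading. If all 40 are weak, reduced cooperation may have swept the population, which is a result in itself.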